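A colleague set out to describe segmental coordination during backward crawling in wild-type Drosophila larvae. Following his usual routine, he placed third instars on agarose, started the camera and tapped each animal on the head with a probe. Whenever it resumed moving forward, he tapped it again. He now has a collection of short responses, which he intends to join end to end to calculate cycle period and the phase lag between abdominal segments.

The recordings should be repeated with a stimulus that lasts. Each tap is transient, so the larva retreats briefly and moves on. Splicing those retreats creates a rhythm that partly reflects where the clips were cut. Unprompted reversals are too scarce to help, and an irritant glued on may not stick to the damp body.

A single filament of dental floss, tied around the thorax and left there, solves this. It elicits backward bouts 3–10 waves long with nobody touching the animal.

To prepare it, he should split multistrand floss down to one filament and form a slack overhand loop. After rinsing and blotting a larva, he should guide the loop over the head under a dissecting microscope, keeping it anterior to the first abdominal denticle band. He should pull until it presses a groove without breaking the cuticle, then shorten the ends. There is no established tension or success rate, so a practice round is needed. Slipping or an absence of reversals calls for slightly more tension. Loss of peristalsis calls for another larva and a gentler knot.

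The larva then goes into a dish thinly lined with 0.8% agarose, inverted to show its underside. It acclimatizes for 30 seconds and is filmed for 1–2 minutes at 30 frames per second. Only straight, symmetrical bouts of at least three waves should be scored.

Distances between neighboring denticle bands supply the A1–A7 lengths. With f as the dominant frequency in A7, the period equals 1/f, typically a little under two seconds. Each segment's multitaper coherence with A7 at f must be significant, and its delay equals unwrapped phase in degrees divided by 360f. Regressing delay on segment number gives a slope whose magnitude is the intersegmental delay, around a tenth of a cycle.

Such lags are much like those the isolated nervous system generates, which makes the tie useful for studying abdominal coordination. He should still label the results as induced by constriction, since they do not establish natural speed, reversal frequency or thoracic movement.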